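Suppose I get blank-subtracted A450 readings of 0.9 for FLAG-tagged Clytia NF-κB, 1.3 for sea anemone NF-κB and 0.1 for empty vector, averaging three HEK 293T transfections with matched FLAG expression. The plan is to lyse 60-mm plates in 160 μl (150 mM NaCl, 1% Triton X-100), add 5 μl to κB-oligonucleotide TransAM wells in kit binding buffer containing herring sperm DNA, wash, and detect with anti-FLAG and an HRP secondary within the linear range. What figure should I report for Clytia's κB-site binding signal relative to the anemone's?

We start with what the empty vector tells us. Its 0.1 is background from lysate and antibodies that the blank did not remove, so we subtract it from both readings, leaving 0.8 for Clytia and 1.2 for the anemone.

Could the lysis buffer distort binding? We add only 5 μl, which the binding buffer dilutes several-fold, leaving modest salt and detergent levels that are the same for both proteins. Could human NF-κB contribute? Anti-FLAG does not detect it, and unstimulated 293T cells should have too little active protein to compete appreciably for the oligonucleotide.

We might also ask whether the signal reflects general DNA stickiness. That would need to be a substantial share of the signal to move our ratio much, which is unlikely with herring sperm DNA as competitor and washing afterwards. With a shared tag, matched expression and linear detection, we can compare the readings directly.

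We therefore calculate (0.9 − 0.1)/(1.3 − 0.1) = 0.67. Report Clytia's background-corrected κB-site binding signal as about 67% of the anemone's, or two-thirds, describing it as relative signal in this assay rather than an affinity ratio.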